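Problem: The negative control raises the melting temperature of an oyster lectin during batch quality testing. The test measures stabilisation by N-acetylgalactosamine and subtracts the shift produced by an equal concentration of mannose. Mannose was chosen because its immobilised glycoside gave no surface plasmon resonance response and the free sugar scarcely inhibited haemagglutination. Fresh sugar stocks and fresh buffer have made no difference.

Possible cause: Mannose may really bind. A separate site enclosing its anomeric hydroxyl would reject the tethered form and leave agglutination untouched, so neither screen excludes it.

Remedy: Stop subtracting the mannose shift, which may hide real stabilisation. Measure dissociation constants (Kd) for the ligand and several free candidate controls by isothermal titration calorimetry, confirming flat results at a second temperature. Pick a control whose occupancy, [sugar]/(Kd + [sugar]), is minimal at your highest concentration. If you lack a calorimeter, first compare concentration series of several dissimilar sugars against buffer alone.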